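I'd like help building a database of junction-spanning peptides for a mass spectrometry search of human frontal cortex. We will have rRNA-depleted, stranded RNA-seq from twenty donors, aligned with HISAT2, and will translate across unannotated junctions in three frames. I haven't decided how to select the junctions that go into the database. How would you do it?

Start from the fact that each join will be inferred from a short read, often one drawn from repetitive sequence. Given two almost interchangeable places to put a read, a scoring program may put part in each to avoid a mismatch. The same wrong choice is available in every individual, so agreement offers little reassurance.

Your libraries will be full of intronic repeats. Translating their false joins would swell the database with nonexistent peptides, costing search sensitivity and inviting mistaken identifications.

HISAT2's spurious introns between neighbouring repeats can have canonical motifs, good overhangs and many supporting donors, so select on the genomic sequence as well. Run EASTR on each donor before extracting junctions. It aligns 100-base windows centred on the two splice sites. Where they match, it counts genomic hits for each matching segment and for a 30-base hybrid made from the 15 exonic bases on either side. A hybrid that maps contiguously offers an explanation without splicing.

Exclude the flagged junctions, but don't ban all those that overlap repeats, since some are real. Translate the survivors and treat them as candidates.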